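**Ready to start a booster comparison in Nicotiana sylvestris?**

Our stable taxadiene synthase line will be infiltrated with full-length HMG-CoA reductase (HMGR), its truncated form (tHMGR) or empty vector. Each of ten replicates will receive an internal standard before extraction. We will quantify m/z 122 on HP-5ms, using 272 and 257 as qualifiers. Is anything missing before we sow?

**Best answer**

Uneven recovery is the usual worry, but adding the standard before extraction covers that. I would look instead at how one position in a separation establishes identity, when the treatment could send something new to that position. Two species arriving together get counted as the familiar one. Microbiologists can miss a whole plasmid this way: an enzyme opens a circular one, which then runs on top of a similarly sized linear one, leaving a single gel band.

Your boosters supply the host's pathways too. An overlapping host product would inflate the treated groups while leaving empty vector looking fine, and you might crown the booster that makes most of it.

That happens in N. benthamiana, where HMGR and especially tHMGR raise a native compound about 0.1 minute ahead of taxadiene. It shares m/z 272, 257, 122 and 107, so your qualifiers cannot exclude it. Whether N. sylvestris makes it needs testing. Sow wild-type plants as well, and give them each booster without the synthase. Collect full scans and overlay 218, 203, 175 and 147, which distinguish the host compound. If it turns up, alter the programme or column until mixed booster-only and synthase-only extracts resolve. If they stay merged, report the effect on taxadiene as undetermined.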